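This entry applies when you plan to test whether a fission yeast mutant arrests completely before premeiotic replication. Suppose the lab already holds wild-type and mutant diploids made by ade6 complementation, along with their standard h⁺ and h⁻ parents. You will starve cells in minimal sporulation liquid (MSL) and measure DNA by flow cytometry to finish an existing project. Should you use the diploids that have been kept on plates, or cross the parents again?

Cross the parents again, and check the new diploids. Even wild-type ade6 diploids can include cells that mate or fail to express both mating types on starvation. The probable source is mat1 instability, and the extent may depend on the parents and culture history.

1. Starve several independent wild-type isolates for 24 hours and score about 200 cells each. If nearly all sporulate without mating, keep them, but inspect the mutant too. This matters because a histogram cannot distinguish arrest from failure to enter meiosis, or replication from fusion.
2. If the isolates fail that check, add fluorescent map3 and mam1 promoter reporters. These show P and M expression, at the cost of two fluorescence channels.
3. Inoculate fresh cells at OD600 0.025 in 20 ml of MSL with nitrogen but no amino acids, and grow overnight to 0.3–0.5. Wash three times in nitrogen-free MSL to remove the nitrogen, and resuspend in 25 ml at 0.5.
4. Sample over time, since cells can respond asynchronously. Include starved mei3Δ and mei4Δ diploids to locate 2C and 4C, respectively, and confirm meiosis by microscopy.
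5. Gate out clumps, which inflate DNA readings. If you added reporters, compare profiles with and without a gate for small, double-positive cells. This discards cells, but gives the same qualitative answer on arrest versus replication as the more uniform diploids in step 6.
6. If the conclusion comes to rest on a partial block or slight delay, rebuild with nonswitching H1Δ17 parents carrying a different antibiotic marker linked to each mat1 allele. Mate on malt extract, streak the next day onto yeast extract with both antibiotics, and pick double-resistant clones. Retain both features, because selection may account for some of the improvement.

For the present all-or-none question, use fresh ade6 diploids, with reporter gating if the inspection calls for it.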